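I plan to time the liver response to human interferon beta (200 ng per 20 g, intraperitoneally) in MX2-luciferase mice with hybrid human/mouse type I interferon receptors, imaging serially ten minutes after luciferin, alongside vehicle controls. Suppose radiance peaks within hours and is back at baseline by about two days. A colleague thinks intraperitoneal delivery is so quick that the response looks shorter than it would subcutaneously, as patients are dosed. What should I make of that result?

Your colleague is right that subcutaneous injection usually gives a later, lower and broader peak in circulating interferon. To change your interpretation, though, the injection site would have to keep supplying active protein for days. Unmodified interferon beta in a mouse should be absorbed from either site over hours and cleared quickly once it reaches the blood.

The duration of the signal also depends heavily on events in the liver that both routes share. Receptors are internalized, SOCS proteins and USP18 shut down signalling, and the reporter's message and protein then decay. Slower absorption might move the peak and extend the tail by some hours, which is modest against a two-day time course. Your vehicle group covers handling and repeated luciferin injections.

Take the result at face value. This intraperitoneal dose produces a prompt, transient liver interferon response that peaks within hours and resolves in about two days, and you should expect a similarly transient response after subcutaneous dosing in these mice.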